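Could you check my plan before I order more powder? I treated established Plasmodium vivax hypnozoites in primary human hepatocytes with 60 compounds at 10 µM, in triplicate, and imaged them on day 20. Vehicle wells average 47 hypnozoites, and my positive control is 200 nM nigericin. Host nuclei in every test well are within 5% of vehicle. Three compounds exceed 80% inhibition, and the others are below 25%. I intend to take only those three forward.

Go ahead with those three. A low score can mislead when a compound injures the hepatocytes, because damaged hypnozoites seem to need a healthy host to clear them and otherwise stay countable. Wells losing roughly 20% or more of their nuclei would therefore deserve a retest at lower doses. Your nuclei match vehicle across all replicates, so none of your wells calls for that. Apply the usual cutoff of about 75% inhibition, and confirm the three hits with twelve threefold dilutions from 50 µM in duplicate, counting nuclei again.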